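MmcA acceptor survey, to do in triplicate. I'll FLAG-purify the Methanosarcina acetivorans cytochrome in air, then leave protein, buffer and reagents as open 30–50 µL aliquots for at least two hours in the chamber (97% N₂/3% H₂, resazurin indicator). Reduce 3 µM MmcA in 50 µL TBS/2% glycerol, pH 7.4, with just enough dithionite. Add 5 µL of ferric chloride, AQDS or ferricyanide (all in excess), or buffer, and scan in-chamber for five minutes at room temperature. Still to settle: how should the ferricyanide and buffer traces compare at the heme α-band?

Reduced c-type hemes have a sharp α-band near 552 nm, which collapses into a weak, broad absorption on oxidation. Ferricyanide, at roughly +0.4 V, is far more oxidizing than MmcA's hemes. Seven hemes per protein gives about 21 µM heme, so excess ferricyanide will consume those electrons and any trace of dithionite. Its own absorbance near 420 nm leaves the α-band clear.

Could oxygen carried over from purification reoxidize the buffer control too? Such small open aliquots should lose most of their oxygen in two hours, and dithionite consumes what remains in the protein sample. Even if the 5 µL addition retained 5% of air saturation, it would contribute only about 1 µM oxygen, enough for roughly a fifth of the hemes. That would not erase the contrast.

With ferricyanide, the α-band should collapse within seconds, probably by the first scan, and stay down. With buffer, it should drop about 9% from dilution and remain sharp, with at most a slight downward drift over the five minutes.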